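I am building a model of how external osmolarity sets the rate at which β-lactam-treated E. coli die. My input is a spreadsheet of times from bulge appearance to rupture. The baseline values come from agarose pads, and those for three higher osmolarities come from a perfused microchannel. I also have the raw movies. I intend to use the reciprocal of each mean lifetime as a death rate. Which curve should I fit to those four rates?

Hold off on fitting, because flow changes along with osmolarity in your data. Even slow perfusion can shear off bulges that then linger without growing, making your death rates too low. Remeasure the baseline in the channel with identical flow, drug and switching. Then label bulges that separate from their cells, and fit attached rupture and detachment as competing outcomes. Assuming constant rates, divide each event count by the total time bulges were observed attached, including those later detached or censored. Detachment's contribution remains uncertain, so check whether slower flow changes your estimates.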